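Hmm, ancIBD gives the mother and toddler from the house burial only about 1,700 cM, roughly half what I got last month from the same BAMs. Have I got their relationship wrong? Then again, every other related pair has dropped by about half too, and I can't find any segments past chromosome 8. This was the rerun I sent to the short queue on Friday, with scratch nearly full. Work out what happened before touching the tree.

My best bet is that Friday's run stopped around chromosome 8 and I summed the partial output. Chromosomes 1 to 8 make up about half the autosomal map, roughly 1,700 cM, so mother and toddler are still sharing essentially everything that was analysed. A wrong relationship wouldn't halve every other pair too.

The likeliest cause is the short queue's time limit, followed by scratch filling up. I'll save the logs and last month's results, then look at the job record (sacct with State, Elapsed, Timelimit and ExitCode, if it's Slurm). A timeout means resubmitting to the long queue or as one job per chromosome. "No space left on device" or a quota error means clearing space or writing to project storage. A completed status won't rule that out, since the script may have carried on after a failed write.

Next I'll list the imputed VCFs, HDF5 files and segment tables by chromosome, with sizes and timestamps. The earliest stage where chromosome 9 is missing or empty is where to restart. If the inputs are complete and the logs clean, I'll check the chromosome range and paths in the calling and summary steps, then run chromosome 9 interactively for this pair to expose any error.

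Whichever it is, I'll free up scratch and redo 8 through 22, including 8 because its files may be truncated. The partial files need deleting first so they aren't skipped as finished. Meanwhile, I can compare chromosomes 1 to 7 with last month's output, where the segments should be almost identical. If they aren't, I'll compare versions and filters and rerun everything with the old settings.

The pair should come back at about 3,400 cM, with the others recovering alongside them. The tree stays as it is, and I'll make the summary step refuse to run unless all 22 chromosomes have finished successfully.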